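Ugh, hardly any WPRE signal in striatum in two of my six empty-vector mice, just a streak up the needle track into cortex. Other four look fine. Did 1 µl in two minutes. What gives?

That sounds like reflux, with the virus running back up the needle track and transducing cortex on the way. At 500 nl/min you're injecting fast enough for that to happen in some animals, especially if the needle came out soon afterwards. The four good mice show that the vector and probe work.

A partial clog or air bubble is the next possibility, since either can cut the delivered volume and let virus dribble out during withdrawal. The third is a shallow injection from zeroing depth incorrectly. Find the deepest point of each track in neighbouring sections. A tip well inside striatum means reflux or a clog, while one in cortex or corpus callosum means a depth problem. Look a few hundred microns forward and back too, in case you've only sampled the edge of the injection.

Next time, inject at 100 nl/min, wait five to ten minutes, and withdraw over a minute or two. Use a pulled glass pipette or a 33 to 34 gauge needle, and nick the dura so the brain doesn't dimple. Level the skull and check whether your depth is measured from skull or dura. Expelling a tiny droplet just before and after each injection catches most clogs, and watching the burr hole for welling fluid catches bad reflux. If it still happens, split the volume into two 500 nl deposits.

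If the neighbouring sections are also empty, count those two as failed deliveries and exclude them, applying the same striatal coverage rule to every group, blind to outcome. Should four controls be too few, run replacements alongside a few active-vector mice so that surgery date and the slower injection aren't confounded with group.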